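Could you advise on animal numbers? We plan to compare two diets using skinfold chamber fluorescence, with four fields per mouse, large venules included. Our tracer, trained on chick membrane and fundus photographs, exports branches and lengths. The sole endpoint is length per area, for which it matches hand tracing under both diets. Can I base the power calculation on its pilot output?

Your tracer is working away from the material it learned on, and tools in that position often project familiar structure onto unfamiliar objects. In chambers, this one can draw a thick venule as a mesh, perhaps because of its width, and count single forks repeatedly. Branch numbers can be about tenfold high under a good-looking overlay, so anyone reporting them must inspect the widest vessels first.

That may well be happening in your images. To affect your calculation, though, it would have to distort length. The false links add very little, and your lengths already match hand tracing in both groups. The branch column never enters your analysis.

So go ahead. Average the four fields for each mouse, take the standard deviation between mice, and calculate group size for the smallest length difference that matters to you.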